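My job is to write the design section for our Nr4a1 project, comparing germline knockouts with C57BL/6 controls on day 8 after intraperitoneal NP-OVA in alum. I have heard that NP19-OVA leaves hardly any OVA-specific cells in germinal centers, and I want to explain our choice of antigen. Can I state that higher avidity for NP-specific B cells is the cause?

I can call it the likeliest explanation, but I can't write it as fact. Many NP groups on one protein should let NP-specific receptors grip it more firmly. Heavy coupling could also obscure the surfaces that OVA-specific cells recognize, and using less hapten would ease both together.

The outcome itself needs no qualification. NP19-OVA holds OVA binders below about 2% of germinal center B cells, and germline Nr4a1 knockouts look normal with it. NP9-OVA favors NP while admitting a good-sized OVA minority, NP3-OVA favors OVA, and the knockouts exaggerate the leader in each case. I must keep the word "germline," because deleting the gene only in B cells gives a weaker skew with NP3 and none with NP9.

Those facts are enough to justify the design, so I'll write this: "Dense NP-OVA nearly excludes OVA-specific cells, most likely through greater avidity for NP-specific cells and perhaps also through obscured OVA epitopes. We will immunize with NP3-OVA or NP9-OVA, stain with NP-PE and OVA tetramers, and compare the ratio of binders between genotypes under each conjugate."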